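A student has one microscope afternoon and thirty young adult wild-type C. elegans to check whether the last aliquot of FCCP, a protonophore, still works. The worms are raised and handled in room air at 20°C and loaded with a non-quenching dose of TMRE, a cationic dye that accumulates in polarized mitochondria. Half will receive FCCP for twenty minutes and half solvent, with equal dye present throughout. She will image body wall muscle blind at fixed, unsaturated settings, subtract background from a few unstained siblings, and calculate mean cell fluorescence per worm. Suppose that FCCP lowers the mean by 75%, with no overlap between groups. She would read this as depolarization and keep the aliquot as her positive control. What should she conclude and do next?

The question is whether this aliquot still depolarizes mitochondria, and the observation is a 75% fall in TMRE signal with complete separation of the groups. The interpretation fails only if something other than active FCCP could plausibly produce that fall.

Dye behaviour is the first candidate. At quenching concentrations, depolarization can brighten a cell as dye leaves the mitochondria, making the direction hard to read. The dose here is non-quenching, so dimming is the expected response. Simple washout is also excluded as a difference between groups, because equal dye is present throughout.

Mitochondrial shape could matter, since FCCP can fragment the network and alter a measurement based on thresholded objects. However, the readout is mean cell fluorescence, which rearranging the same amount of dye would scarcely change. Gut autofluorescence is a familiar nuisance in worms, but muscle is being measured and unstained siblings supply the background. Blind imaging at fixed, unsaturated settings leaves little room for selection or exposure bias, and each worm properly counts once.

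The biology offers two further possibilities. Oxygen-starved animals might begin with little potential to lose, but these were kept in room air, and the solvent group retains a much stronger signal. FCCP might also reduce dye delivery by slowing feeding or changing plasma membrane potential. That could contribute to the size of the fall, but the worms were already loaded, and such effects would themselves most plausibly reflect an active protonophore. They offer no credible way for a dead aliquot to pass. Likewise, the cuticle can restrict drug entry, which would complicate a negative result but does not undermine this positive one.

None of these alternatives threatens the decision. The 75% figure is a change in fluorescence and need not equal the percentage change in voltage, but her purpose requires no such calibration. She can conclude with high confidence that the FCCP works and depolarizes muscle mitochondria under these conditions. She should keep the aliquot as her positive control and proceed, with no additional experiment.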